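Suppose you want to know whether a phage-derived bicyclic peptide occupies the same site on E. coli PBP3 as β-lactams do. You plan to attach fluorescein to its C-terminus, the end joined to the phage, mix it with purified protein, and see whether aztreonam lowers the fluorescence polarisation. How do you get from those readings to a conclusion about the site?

Polarisation reports how much the dye rotates before it emits, so every reading describes the labelled molecule, which may behave differently from the peptide alone. Expressed as anisotropy, and provided brightness is unchanged by binding, the signal is

r = r_free + f × (r_bound − r_free),

where the bound fraction is f = P/(Kd + P), P is the free protein concentration, and Kd belongs to the tracer.

A competitor can therefore lower the signal by at most f × (r_bound − r_free). When P equals Kd, half the tracer is bound. If Kd were a hundred times larger, only about 1% would be bound at the same P. Aztreonam would then seem to do nothing, even at a shared site.

Dye position can shift apparent affinity that far. Fluorescein on the phage-fused C-terminus can give a micromolar reading where N-terminal fluorescein gives a low nanomolar one, although how far this extends beyond a single PBP3 peptide is an open question. A clash might raise Kd, a mobile dye might shrink the signal, or the preparation might be at fault. The procedure follows without settling the cause.

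1. Make the N-terminally and C-terminally labelled peptides, and titrate PBP3 against both under identical conditions. Everything else depends on this choice.
2. Take the tracer with tight binding and a clear signal change. If both look weak, measure unlabelled peptide by surface plasmon resonance. Tight binding there calls for a new label design, while weak binding calls for another peptide.
3. Choose a protein concentration that binds about half the tracer, and confirm that unlabelled peptide displaces it in a dose-dependent way.
4. Titrate aztreonam with a fixed incubation time, since it reacts covalently.

If aztreonam displaces this validated tracer, conclude that the two interfere with each other's binding, which supports a shared site without proving overlap. If enough active drug to occupy PBP3 leaves the signal intact, work on the basis that the peptide binds elsewhere.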